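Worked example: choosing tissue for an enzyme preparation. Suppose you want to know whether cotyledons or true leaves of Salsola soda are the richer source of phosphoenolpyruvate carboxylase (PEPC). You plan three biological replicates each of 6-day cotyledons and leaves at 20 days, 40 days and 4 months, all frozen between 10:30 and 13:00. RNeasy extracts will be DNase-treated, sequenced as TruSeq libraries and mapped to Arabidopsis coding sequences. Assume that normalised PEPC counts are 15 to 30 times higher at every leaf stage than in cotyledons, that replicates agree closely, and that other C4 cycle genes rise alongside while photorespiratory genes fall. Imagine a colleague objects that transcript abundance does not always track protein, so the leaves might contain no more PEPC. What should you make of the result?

The objection has a real basis, since translation and protein turnover can separate enzyme abundance from transcript abundance. To erase this difference, however, cotyledons would need to hold 15 to 30 times more PEPC per transcript than leaves at all three ages. That is implausible when other C4 cycle genes rise and photorespiratory genes fall. The pattern indicates a shift from C3-like cotyledons to C4 leaves, which need abundant PEPC to fix carbon.

The handling offers little scope for an artefact of that size. Freezing stops RNA turnover, and the narrow harvest window limits daily variation. Salts and polysaccharides in succulent tissue can lower RNeasy yield, but should not select for PEPC messages. DNase treatment and TruSeq preparation can introduce slight degradation or sequence bias, largely shared across tissues. Mapping to Arabidopsis loses divergent reads and can merge PEPC paralogues, which blurs isoform identity and the exact ratio, but would hardly invent a coordinated C4 programme.

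A more practical limit is that normalised counts describe a share of the RNA, whereas preparation yield is often judged per gram. Water storage in older leaves could dilute the enzyme, but the cotyledons are also mostly water, and a difference large enough to cancel this enrichment is unlikely.

True leaves should therefore be taken as the richer source, although the protein advantage need not be exactly 15 to 30 times. Young, expanded leaves at 20 to 40 days are a sensible starting material, and the usual PEPC activity assay on the first crude extract will establish the yield.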